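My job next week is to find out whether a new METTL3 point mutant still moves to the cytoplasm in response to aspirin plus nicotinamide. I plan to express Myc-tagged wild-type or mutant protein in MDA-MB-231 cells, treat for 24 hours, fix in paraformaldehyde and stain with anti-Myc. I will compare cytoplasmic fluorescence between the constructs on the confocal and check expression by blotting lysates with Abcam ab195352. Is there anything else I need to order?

I need to think about which antibody makes the picture. When ab195352 is used for immunofluorescence in cultured cells, it shows nuclear METTL3 but largely misses the cytoplasmic pool. If it were going on my coverslips, I would replace it with Proteintech 15073-1-AP.

But my images will come from anti-Myc, which does stain tagged METTL3 in the cytoplasm after this treatment. The Abcam antibody only touches the blot, where it detects protein from either compartment. Both reagents suit their jobs, so I will seed the cells and proceed as planned.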